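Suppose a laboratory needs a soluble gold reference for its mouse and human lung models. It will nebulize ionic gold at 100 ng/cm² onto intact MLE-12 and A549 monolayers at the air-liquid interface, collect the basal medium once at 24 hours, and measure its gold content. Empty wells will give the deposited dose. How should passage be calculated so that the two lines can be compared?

A dose D per unit area, mixed into surface liquid of depth h, starts at concentration D/h. After nebulizing, h is roughly four times greater on MLE-12, so its dose starts more dilute and farther from the cells. That probably explains why 18 nm gold crosses MLE-12 more slowly at first, and an early comparison would require depth measurements.

Here, however, the endpoint is ionic gold at 24 hours and 100 ng/cm², where these lines give comparable results. With basal gold mass M and insert area A, calculate the percentage passed as 100M/(DA), and compare the lines directly.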